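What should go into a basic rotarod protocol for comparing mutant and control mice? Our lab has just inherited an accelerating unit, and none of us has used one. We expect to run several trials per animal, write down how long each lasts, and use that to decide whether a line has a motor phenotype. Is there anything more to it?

Most protocols take one time per trial, ending either at the fall or when the mouse first rides a full turn without stepping. The first choice mixes clinging with coordination. The second throws away clinging, which may be exactly where your genotypes differ.

Give your sheet three columns instead: time of first passive turn, number of turns, and finishing time. Let the mouse continue until it drops or reaches 300 seconds. Use video if you cannot watch every lane.

Walking time runs to the first turn, or to the finish in trials without one. Whatever is left is remaining time. Test these two, their sum and the turn count for genotype and sex effects, with trial as a repeated measure.

Then see where mutants lose their seconds. An early end to walking fits poor coordination. Comparable walking followed by fewer turns and a quicker drop suggests they cannot or will not hang on, so check weight and grip strength next. If your mice hardly ever ride the rod, one time is sufficient.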